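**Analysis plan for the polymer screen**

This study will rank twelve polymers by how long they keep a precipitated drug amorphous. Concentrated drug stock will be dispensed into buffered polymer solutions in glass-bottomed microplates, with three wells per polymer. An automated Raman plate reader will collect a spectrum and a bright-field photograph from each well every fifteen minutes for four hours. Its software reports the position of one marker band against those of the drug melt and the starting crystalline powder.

Neither marker position nor particle shape will determine the ranking, because a polymer could favor an unfamiliar polymorph that shares the melt's band and preserves spherical droplets.

At every reading, suspended and settled material will each be examined wet between crossed polarizers at several orientations. A well will count as amorphous only if neither location shows order and the whole background-corrected spectrum matches the melt. Doubtful wells will undergo X-ray diffraction without drying. Polymers will be ranked by time to first failure of either criterion, with replicates reported individually.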